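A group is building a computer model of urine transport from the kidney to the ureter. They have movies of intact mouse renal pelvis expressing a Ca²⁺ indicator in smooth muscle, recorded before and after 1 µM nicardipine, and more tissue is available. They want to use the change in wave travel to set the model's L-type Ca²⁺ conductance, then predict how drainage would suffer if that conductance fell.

A quick fit would probably give L-type channels too little credit, and every drainage prediction would inherit that assumption. In this tissue, 1 µM nicardipine can spare wave frequency and travel, while the same concentration of isradipine, another dihydropyridine, can erase detectable waves. The fitted conductance would depend on which drug was chosen.

Resistance may reflect Cav1.3, an L-type channel that is less dihydropyridine-sensitive than Cav1.2 and has more abundant transcripts here. Abolition may involve isradipine's additional block of T-type channels. The essential step before fitting is therefore to compare drugs across concentrations.

Allocate preparations to nicardipine, isradipine, the selective T-type blocker TTA-A2, or time-matched vehicle. Begin with three mice each, and use their variance to size further work. Increase concentration tenfold from 1 nM to 10 µM, waiting ten minutes and recording five at each level. For single-dose movies, follow ten baseline minutes with twenty at 1 µM.

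Measure frequency and amplitude proximally and distally, since roughly half of normal waves stop short. Build a space-time map from a line along the pelvis. For every wave, including short ones, calculate propagation as 100 × its distance / the longest distance in that recording, and compare animal averages. Track the wall too, because contractions can outlast visible fluorescence.

Submicromolar suppression by both dihydropyridines supports an L-type-dependent model. If only isradipine works, describe the waves as isradipine-sensitive and carry forward models involving Cav1.3, T-type channels, or both. A TTA-A2 effect supports a T-type contribution without revealing isradipine's target. Surviving waves never justify zero L-type conductance, even if the response to 60 mM KCl disappears, because depolarisation strengthens the block.

The evidence is limited, and both explanations remain untested. Assigning conductance to a subtype requires cell-specific deletion or dihydropyridine-insensitive mutants, and a muscle indicator cannot locate the cells a drug acts on.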